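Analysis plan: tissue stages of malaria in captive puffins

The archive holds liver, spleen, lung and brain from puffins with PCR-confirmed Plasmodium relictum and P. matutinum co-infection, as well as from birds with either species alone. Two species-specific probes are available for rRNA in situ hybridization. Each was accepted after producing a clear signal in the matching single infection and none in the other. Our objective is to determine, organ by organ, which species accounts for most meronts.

Both probes were accepted on the presence or absence of signal, so the proportion of meronts that each finds is unknown. Either could miss many in co-infected tissue, and percentages of their combined count would then overstate the other species. Every specimen will therefore be measured against a Plasmodium genus probe, since agreement in one bird does not guarantee it in the next.

Sections. Each block will supply four consecutive thin sections, assigned in order to the relictum probe, genus probe, matutinum probe, and haematoxylin and eosin. Additional genus sections will establish sampling variation.

Counting. Meronts per square millimetre will be recorded in matching regions as R, G and M, respectively. Intravascular forms no larger than blood cells will be excluded as blood stages.

Primary outcome. For each organ we will tabulate R/G, M/G and the unassigned fraction, 1 − (R + M)/G, and apply these rules:

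1. Where R + M agrees with G within sampling variation, the relictum share will be R/(R + M).
2. Where it clearly exceeds G, we will investigate cross-hybridization and weak genus staining.
3. Where it falls short, the share will be given as R/G to 1 − M/G, and the remainder will stay unassigned. A species will be declared predominant only if its lower bound is clearly over 50%.
4. Where no usable genus section exists, we will record detection only.

Calibration. Several single infections per species will be processed identically, with relative sensitivity defined as species-probe density divided by genus-probe density. We will divide R and M by their sensitivities only if these are consistent between birds and the adjusted total agrees with G. Failing that, the ranges will stand and we will consider probes for another rRNA region.

Limitations. These calculations are reasoned but not validated. The ranges fail if a third species is present or the genus probe favours one species. Infection histories are unknown, so we will draw no conclusions about competition.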